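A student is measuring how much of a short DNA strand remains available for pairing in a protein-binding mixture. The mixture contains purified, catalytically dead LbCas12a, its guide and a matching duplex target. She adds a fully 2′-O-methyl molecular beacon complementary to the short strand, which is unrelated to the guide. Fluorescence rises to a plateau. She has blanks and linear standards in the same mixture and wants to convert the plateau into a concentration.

Begin with the sources of light. A beacon can be closed, opened by pairing, or cut, so its signal is

F = Fblank + aH + bC,

where H and C are the concentrations of hybridized and cleaved beacon, and a and b are their gains in brightness per unit concentration.

With cleavage-competent LbCas12a and its target, C cannot be assumed to vanish. That enzyme cuts short strands made entirely of 2′-O-methyl or phosphorothioate nucleotides, raising their fluorescence. Complete protection calls for locked nucleic acid at every position, since partial substitution only slows or steers cutting. Results vary among laboratories, so anyone using active enzyme should check their own probe on a denaturing gel.

This student's protein, however, is catalytically dead. It binds its target, but the active site responsible for cutting both target and bystander strands is disabled. Therefore C is zero, which leaves

H = (F − Fblank)/a.

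She can keep her beacon and calibrate as usual. She should subtract the blank, divide by the slope of her standards, and report the concentration if it falls within their range.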